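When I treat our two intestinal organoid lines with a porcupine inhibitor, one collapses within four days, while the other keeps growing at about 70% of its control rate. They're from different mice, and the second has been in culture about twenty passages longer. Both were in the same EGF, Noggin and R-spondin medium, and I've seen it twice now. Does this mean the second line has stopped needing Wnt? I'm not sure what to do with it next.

It may have stopped needing secreted Wnt, but it probably still needs the downstream pathway. My best bet is that a clone with Apc loss or stabilised beta-catenin has taken over during the extra passages, especially if the organoids are now round cysts. Next likeliest is incomplete inhibition, because that line makes more Wnt or handles the drug differently. Rnf43/Znrf3 loss alone wouldn't explain it, since those cells still need secreted Wnt.

The quickest test is to withdraw R-spondin. Split both lines into full medium, medium without R-spondin, and full medium with inhibitor, then follow them for two or three passages, since survival for four days can just be coasting. Sustained growth in both test conditions points to downstream activation. If the second line dies without R-spondin, it very likely still relies on Wnt ligand.

Alongside that, run a dose series, roughly 10 nM to 1 µM for LGK974 or Wnt-C59, refreshed every two days, and try a second porcupine inhibitor. Match fragment size and density, because large, crowded organoids can hold out longer. Measure Axin2 and Lgr5 by qPCR at 24 hours, and rescue the sensitive line with Wnt3a or 3 µM CHIR99021 to confirm that its collapse is on target.

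If Axin2 stays high at every dose and R-spondin is dispensable, sequence Ctnnb1 exon 3 and Apc, going to an exome if those are clean. If higher doses kill the line, you have a shift in sensitivity. If Axin2 falls and the organoids still passage indefinitely, you may have true pathway independence, which I'd confirm with dominant-negative TCF4.

Freeze both lines now, check the source mouse's genotype, and thaw the earliest vial of the resistant one. A sensitive early passage would show that the trait arose in culture, while a resistant one points to the mouse or the derivation. For routine work on normal intestine, go back to sensitive early stocks or rederive the line.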